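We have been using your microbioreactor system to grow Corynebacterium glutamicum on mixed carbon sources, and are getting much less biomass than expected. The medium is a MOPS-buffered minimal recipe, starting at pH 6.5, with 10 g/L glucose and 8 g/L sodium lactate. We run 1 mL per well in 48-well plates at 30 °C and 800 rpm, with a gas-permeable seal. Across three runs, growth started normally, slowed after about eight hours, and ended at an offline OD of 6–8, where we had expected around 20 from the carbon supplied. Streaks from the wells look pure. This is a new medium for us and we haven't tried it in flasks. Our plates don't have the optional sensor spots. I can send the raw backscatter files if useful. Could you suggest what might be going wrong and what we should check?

My best bet is that the medium is turning too acidic. MOPS has a pKa near 7.2, so at pH 6.5 it has little capacity left against acidification, and C. glutamicum slows markedly below about pH 6. Ammonium uptake and acid production can lower the pH before lactate consumption raises it. Measure pH in spare wells at 0, 8 and 12 hours and at harvest. If it falls, start at 7.0–7.2 with 200 mM MOPS (42 g/L), as in standard CGXII, which also contains 5 g/L urea.

Oxygen limitation is next, and it would worsen the acidification. A 1 mL fill at 800 rpm may be inadequate, especially in round wells. Try 0.6–0.8 mL at 1,100–1,200 rpm, within the plate's fill limits.

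If neither helps, suspect a nutrient shortage. Compare your recipe with CGXII, particularly nitrogen, iron, biotin (0.2 mg/L) and protocatechuate (30 mg/L).

You can separate these in one run by testing the old and revised media at both fill volumes, with CGXII plus glucose as a positive control and a baffled flask of your medium alongside. Rescue by buffering points to pH, while rescue by lower fill or the flask points to oxygen. Dilute offline samples below OD 0.4 to avoid underreading, and send the backscatter files with the pH values and recipe if growth stays low.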